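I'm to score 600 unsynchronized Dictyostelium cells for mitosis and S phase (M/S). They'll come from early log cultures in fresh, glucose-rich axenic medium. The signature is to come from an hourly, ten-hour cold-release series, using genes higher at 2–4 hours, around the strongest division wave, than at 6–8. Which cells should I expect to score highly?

Glucose-starved cells can express M/S genes without dividing, but mine will be well fed.

What bothers me is treating the first event after a shock as typical. Cells can complete a process while their expression is still unsettled. And if messages are made in advance, sampling at the event may catch the next stage's messages.

For these amoebae, that next stage is G2 growth, whose ribosomal protein transcripts peak at about 3 hours. Few normal M/S markers rise in the first cycle, probably because of the cold shock. So I expect my top scorers would tend to be growing cells, wrongly called M/S.

I'll take the signature from the lead-in to the second division, keeping genes that peak at 5–7 hours and are significantly higher than at 3, with 0–2 hours excluded. Those hours aren't firmly established, so I'll check them against markers from independently clustered single cells. The finished signature should rise before the second division, drop afterward, and not be dominated by ribosomal genes.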